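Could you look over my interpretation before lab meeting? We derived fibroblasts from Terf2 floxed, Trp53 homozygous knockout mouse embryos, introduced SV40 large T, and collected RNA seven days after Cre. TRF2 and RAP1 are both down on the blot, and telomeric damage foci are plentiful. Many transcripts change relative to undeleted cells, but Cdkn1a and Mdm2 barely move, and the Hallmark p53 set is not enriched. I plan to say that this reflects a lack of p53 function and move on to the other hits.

Expression profiles from large T mouse fibroblasts can show p53 target induction after prolonged uncapping, because large T restrains the protein without removing the gene. That possibility requires a working Trp53 allele. Your embryos were homozygous knockouts, so there is no p53 for even severe damage to activate, and your reading is right.

Present the flat targets as expected for the genotype, with the blot and foci showing that uncapping worked. Then carry on with the ordinary comparison of deleted and undeleted cells, and follow up the pathways that did change.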